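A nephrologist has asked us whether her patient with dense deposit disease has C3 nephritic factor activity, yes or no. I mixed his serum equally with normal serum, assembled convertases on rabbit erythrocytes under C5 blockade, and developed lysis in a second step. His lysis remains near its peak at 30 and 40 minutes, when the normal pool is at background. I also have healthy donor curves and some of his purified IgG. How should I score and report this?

Score his late lysis against the normal pool from the same run, because persistence after normal convertases have decayed is what demonstrates stabilization.

A whole-serum assay can mislead when it is negative, since some nephritic factors stabilize only after properdin is blocked or removed. Your patient's lysis stays near its peak in a mixture containing normal serum and its properdin. His activity is plainly not being hidden, so the routine analysis answers the question without a properdin inhibitor or titration.

1. Use the 30- and 40-minute readings, where your control is already at background. Check that the pool gave its usual early peak and that the blanks show little spontaneous lysis.
2. Average his lysis at those two times, and divide by the corresponding average for the pool.
3. Calculate that ratio for every healthy donor, using the pool from each donor's own run. Look for outliers, then set the cutoff at the donors' mean ratio plus three standard deviations.
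4. Compare his ratio with the cutoff. The curve you describe should exceed it comfortably, but record both numbers.
5. Add his purified IgG to normal serum and repeat the time course alongside an equal amount of control IgG. Prolonged activity with his IgG shows that an antibody is responsible, which matters because some complement gene variants also prolong convertase activity.

If the ratio exceeds the cutoff and the IgG transfers the effect, report C3 nephritic factor activity as present, giving the ratio, cutoff and scoring times. If the IgG does not transfer it, report prolonged convertase activity with an antibody cause unconfirmed.

The report should make no claim about properdin dependence, because both dependent and independent antibodies give this pattern. The nephrologist asked only whether activity is present, and you can answer that with the materials you have.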